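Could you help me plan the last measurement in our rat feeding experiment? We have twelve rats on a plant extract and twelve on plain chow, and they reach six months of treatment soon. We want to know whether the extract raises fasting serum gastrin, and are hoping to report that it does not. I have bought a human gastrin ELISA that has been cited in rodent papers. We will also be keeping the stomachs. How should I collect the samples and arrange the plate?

A quick run could clear your extract simply because the kit cannot see a rise in rat gastrin. A human ELISA can miss established hypergastrinaemia in mice despite earlier published use. The evidence is thin, concerns one kit and leaves the cause unknown, so find out directly how yours behaves in rats.

1. Above all, obtain serum from about four rats known to have high gastrin and four matched normal rats. Sustained, strong proton pump inhibition will do if you verify acid suppression. Human standards and spikes cannot test recognition of rat hormone, and a cross-reacting substance can dilute linearly.

2. Match ages and fasting times. Put blood straight on ice, spin it cold and store serum at −80 °C, keeping spare aliquots unthawed.

3. Working in duplicate, give 48 wells to the feeding groups, 16 to standards and blanks, 16 to the eight control rats, and 16 to spikes and serial dilutions. Take a high serum down into the normal range, because seeing an enormous rise does not show that you could see a doubling.

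4. Read the control rats first. Their fold change is exp(mean ln high − mean ln normal). Calculate a Welch interval on the logs and exponentiate its limits. You need clear separation of about the size expected for the inhibitor regimen.

5. If that separation is missing or badly compressed, the plate is uninformative however good the spikes look. Send the spare aliquots for a radioimmunoassay validated in rats.

6. If the controls pass, compare extract with chow by the same calculation. Only then can the upper confidence limit tell you how large a rise you have excluded.

7. Count parietal cells per gland at matched stomach sites, or measure maximally stimulated acid output, for which luminal pH is a poor substitute. Reduced capacity alongside apparently normal gastrin calls for a second assay.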